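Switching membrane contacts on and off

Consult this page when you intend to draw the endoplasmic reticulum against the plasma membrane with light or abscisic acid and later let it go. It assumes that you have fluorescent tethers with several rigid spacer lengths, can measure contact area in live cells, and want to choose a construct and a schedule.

In U2OS cells, longer rigid spacers yield contacts that build faster, grow larger and fade more slowly, with more left when recording stops. Other cells need their own measurement.

1. Omit the spacer when release is the priority, because U2OS recovery is then quickest and fullest.
2. Choose nine helical repeats per half to admit Kv2.1 or activated STIM1, which shorter spacers partly or largely exclude in those cells.
3. Before sharing a schedule, compare recovery at equal starting membrane fluorescence, since abundance could contribute. If the constructs still differ, give each its own rest time.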